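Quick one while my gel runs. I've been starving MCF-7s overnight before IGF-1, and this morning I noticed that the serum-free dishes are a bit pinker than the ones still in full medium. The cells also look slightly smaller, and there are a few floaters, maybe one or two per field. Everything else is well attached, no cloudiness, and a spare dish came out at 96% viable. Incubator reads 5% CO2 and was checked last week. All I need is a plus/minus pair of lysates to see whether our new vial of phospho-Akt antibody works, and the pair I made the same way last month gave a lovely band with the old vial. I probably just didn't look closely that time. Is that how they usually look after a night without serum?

Yes, that's normal for MCF-7s after a night without serum. They tend to look a little smaller and shed a few cells, and 96% viability is reassuring. The medium looks pinker because it lacks serum's yellow tint and the starved cells produce less acid.

Go ahead with the same IGF-1 treatment as last month, and lyse on ice with phosphatase inhibitors. If you have any of last month's pair left, run it alongside as a known positive for the new vial.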